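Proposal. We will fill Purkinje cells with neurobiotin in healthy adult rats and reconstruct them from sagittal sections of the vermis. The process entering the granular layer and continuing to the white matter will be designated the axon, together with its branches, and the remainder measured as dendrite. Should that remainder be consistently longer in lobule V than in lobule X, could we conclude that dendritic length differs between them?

Review. You define dendrite by subtraction, which makes the measurement depend on having removed everything else. If a cell has more axons than its tracer expects, the surplus becomes dendritic length. This can happen in vasopressin magnocellular neurons, where several axon-like processes may leave the soma and proximal dendrites, and each must be classified by its full course.

The adult Purkinje cell, though, has thoroughly established anatomy. A single axon leaves the base of the soma, and the dendritic tree rises into the molecular layer. Its recurrent collaterals branch from that axon, so your rule already excludes them. What remains really is dendrite. Given comparable fills and replication across animals, the conclusion would stand, and I support the tracing rule as written.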